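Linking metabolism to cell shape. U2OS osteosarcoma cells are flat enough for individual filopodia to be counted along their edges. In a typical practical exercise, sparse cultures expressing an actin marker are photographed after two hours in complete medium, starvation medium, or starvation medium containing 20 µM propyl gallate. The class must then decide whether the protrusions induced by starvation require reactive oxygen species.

A hasty report would reject ROS involvement because the antioxidant increases filopodia. Yet propyl gallate probably imitates superoxide dismutase, generating more extracellular H₂O₂, the actual messenger. This mechanism is inferred, so test the messenger directly. Remove it from starving cultures with 60 µg/mL catalase. Supply it to fed cultures at 0.2 mM for two hours. Finally, combine catalase with propyl gallate during starvation. Peroxide mediation is supported when removal suppresses induction and addition recreates it, and more strongly when catalase also erases the enhancement.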